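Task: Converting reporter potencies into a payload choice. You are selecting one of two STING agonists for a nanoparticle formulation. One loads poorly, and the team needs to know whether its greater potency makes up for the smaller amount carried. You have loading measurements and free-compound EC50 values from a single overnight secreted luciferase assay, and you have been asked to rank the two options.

Remeasure both full curves at several times, starting with 8 and 24 hours, before combining potency with loading. As reporter accumulates, a slower agonist can keep gaining apparent potency, potentially moving the ratio enough to reverse your choice. Allow dilutions for a 100-fold shift, and test across independent runs whether log(EC50_B / EC50_A) changes. Check onset through early STING phosphorylation at each compound's overnight EC80. If the ratio drifts, calculate a separate, time-labeled ranking for each reading. Evidence across compounds is too thin to supply a correction factor.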